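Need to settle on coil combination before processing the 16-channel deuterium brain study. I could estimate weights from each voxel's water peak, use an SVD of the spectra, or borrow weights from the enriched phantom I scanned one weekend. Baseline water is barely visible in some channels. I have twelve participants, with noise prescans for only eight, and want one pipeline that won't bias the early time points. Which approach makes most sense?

I'd use the SVD, computing one set of weights per voxel from each participant's whole time course and applying it unchanged to every frame. Weights estimated frame by frame partly fit the noise, which inflates the weak early signals most.

Whiten the channels first. For consistency, estimate the noise covariance in all twelve from signal-free spectral regions, pooled over voxels and frames, before apodization or zero filling. Avoid the band edges, where the filter rolls off, and use the eight prescans to validate those estimates.

Then correct frequency drift identically across channels, average over time, and take the leading singular vector from roughly 1 to 5.5 ppm. Set the phase from the averaged water peak and fit the complex spectra, since magnitude data bring back a positive bias. Keep the weak channels, as they will simply get small weights.

To check for residual bias, recompute the weights without the baseline frames and see whether baseline water falls. If it does, leave each frame out of its own weight estimate. Check for head movement too, because fixed weights assume a fixed position.

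Time-averaged water weights are a good, simpler alternative, and better where scalp lipid dominates the SVD. I'd keep the phantom for testing the code, since its loading and position won't match a head's.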